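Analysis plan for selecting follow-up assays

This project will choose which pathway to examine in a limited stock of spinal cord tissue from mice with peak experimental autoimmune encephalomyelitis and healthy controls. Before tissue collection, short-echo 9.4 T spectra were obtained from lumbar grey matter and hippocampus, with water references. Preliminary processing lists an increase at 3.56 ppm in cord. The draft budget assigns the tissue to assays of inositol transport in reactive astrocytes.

Tissue will be allocated only after the peak has been refitted with both glycine and myo-inositol in a sequence-matched basis. Glycine appears to dominate this position in lumbar grey matter, so the draft may be pursuing the wrong metabolite.

Fits will extend to 4.2 ppm. We will exclude misplaced voxels and water linewidths over about 28 Hz, verify creatine stability against water, and tabulate by group the estimates meeting a 15% Cramér-Rao limit. A second fit lacking glycine should leave clearly larger residuals at 3.45–3.65 ppm only in cord. Phantoms and, if animals are available, scans near 30 ms will test for a persisting glycine singlet.

If glycine rises, amino acid metabolism will take priority, beginning with chromatography because the assignment has limited support. Protection against oxidative stress will be treated only as a hypothesis. An inositol increase will be accepted only if its other resonances, including 4.06 ppm, rise too. If most myo-inositol estimates fail, its change will be entered as undetermined. In every case, sections will be reserved for astrocyte and microglial staining, since the peak cannot establish gliosis.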